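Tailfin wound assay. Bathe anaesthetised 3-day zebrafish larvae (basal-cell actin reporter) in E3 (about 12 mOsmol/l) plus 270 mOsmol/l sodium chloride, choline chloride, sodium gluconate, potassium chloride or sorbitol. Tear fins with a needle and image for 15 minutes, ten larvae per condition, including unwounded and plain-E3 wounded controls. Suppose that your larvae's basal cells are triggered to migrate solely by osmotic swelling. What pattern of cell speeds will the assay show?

I start with what the basal cells experience. The outer epidermis seals them from the bath until the tear lets medium in. Plain E3 then dilutes interstitial fluid of roughly 270 to 300 mOsmol/l, swelling nearby cells. Each supplemented bath is about 282 mOsmol/l, which removes nearly all of that gradient.

Could equal osmolarity conceal unequal tonicity? A solute would have to enter in bulk within minutes to rival a bath more than twentyfold too dilute. Sorbitol and gluconate cross membranes poorly, choline uptake is small on this scale, and sodium is effectively excluded by low permeability and pumping. Potassium chloride is the credible exception, because depolarisation lets potassium and chloride enter together with water. However, that uptake is limited by chloride permeability and by diffusion through the tear into tissue still containing normal interstitial fluid. I would expect any swelling to be slower and more local than in E3, so it is unlikely to restore the full early response.

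I also ask what would move if no cells migrated. Tearing causes recoil and contraction of the wound margin, which displace labelled cells, and potassium could provoke muscle contraction. Those movements could lift speeds above the unwounded baseline, but they should be brief, concentrated at the edge or shared by the whole fin. The actin reporter lets me distinguish them from crawling with lamellipodia.

I therefore expect a clear rise in woundward speed in plain E3 within the first few minutes, strongest near the tear and spreading inward, while unwounded cells stay nearly still. All five supplemented baths should suppress that response to a similar low level, apart from some passive movement. A modest, delayed rise in potassium chloride would remain compatible with swelling. A substantial difference among the other four, such as sodium chloride suppressing migration much more than sorbitol, would argue against swelling as the sole trigger.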